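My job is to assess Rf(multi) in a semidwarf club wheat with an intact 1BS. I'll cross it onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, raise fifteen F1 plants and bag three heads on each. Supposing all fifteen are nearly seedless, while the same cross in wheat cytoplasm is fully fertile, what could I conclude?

Those plants would be one genotype repeated. Agreement among replicates makes a failure convincing without telling me which gene, if any single one, is behind it. I could say that this hybrid fails in kotschyi cytoplasm. Writing "weak or missing Rf(multi)" would go further, and might condemn a normal allele.

In fact, such F1s can give properly restored backcross progeny that still have just one 1BS. No one knows why, and there is little replication, but it's enough to make me withhold judgement.

I'll leave some F1 heads for pollination by the 1RS.1BL maintainer. About half the offspring should type as 1B + 1RS.1BL, and I'll score those under bags with single-dose restorer, sterile tester and wheat-cytoplasm controls. If they equal the restorer, near 2 seeds per spikelet, the allele is functional. If they are seedless too, I'll need further backcrosses and another tester before writing "nonrestoring".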